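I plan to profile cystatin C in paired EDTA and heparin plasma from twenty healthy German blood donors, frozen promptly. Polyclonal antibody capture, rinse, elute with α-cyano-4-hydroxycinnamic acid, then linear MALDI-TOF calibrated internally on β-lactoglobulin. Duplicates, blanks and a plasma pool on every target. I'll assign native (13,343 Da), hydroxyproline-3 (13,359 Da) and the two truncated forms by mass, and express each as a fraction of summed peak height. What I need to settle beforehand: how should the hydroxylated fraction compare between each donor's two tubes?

Proline hydroxylation is a stable covalent modification made before the blood is drawn, and neither anticoagulant adds or removes it. Both forms should be captured and ionized almost identically, and rinsing removes most of the anticoagulant, so differences in overall recovery cancel in the fraction.

Linear MALDI cannot separate the hydroxylated form from the Leu68Gln variant, 1 Da away. However, that variant causes a very rare, essentially Icelandic hereditary amyloid angiopathy, so it is implausible in healthy German donors and would affect both tubes equally anyway.

Each donor's hydroxylated fraction should therefore match between EDTA and heparin plasma, within the scatter of the duplicates and pool.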